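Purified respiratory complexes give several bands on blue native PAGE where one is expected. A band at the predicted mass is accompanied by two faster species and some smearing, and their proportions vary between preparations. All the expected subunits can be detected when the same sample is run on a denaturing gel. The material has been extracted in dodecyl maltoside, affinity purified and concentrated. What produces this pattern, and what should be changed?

Most likely the complex is shedding subunits as DDM strips its lipids. The pieces stay in the sample, so the denaturing gel looks complete.

- Try 1% LMNG or GDN for an hour, then purify in about 0.005% LMNG or 0.02% GDN with 10% glycerol. Shorten the washes and concentrate less, since micelles accumulate too.
- The gel itself can split fragile complexes. If gel filtration or mass photometry shows one species, reduce the Coomassie and load less.
- The tag may capture assembly intermediates. If fresh digitonin extracts show the same bands on a blot, tag a subunit that joins late.

First run samples from before and after concentration side by side, with a second SDS dimension to identify what each band lacks. If it remains fragile, move it into nanodiscs early.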